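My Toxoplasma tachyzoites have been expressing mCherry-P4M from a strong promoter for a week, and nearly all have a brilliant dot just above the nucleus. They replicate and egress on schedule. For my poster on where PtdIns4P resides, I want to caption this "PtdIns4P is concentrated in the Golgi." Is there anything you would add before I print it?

Hold that caption until you have stained GRA3 in these parasites and in probe-free ones. Abundant P4M can create such a dot by making undersized vesicles of dense granule cargo accumulate, while replication and egress carry on normally. If GRA3 is scattered in the controls but gathered at your dot, describe the dot as probe-induced. To locate the native lipid, use dim P4M cells or the weaker binder GOLPH3, keeping only brightness levels at which granules look like the controls. Confirm any Golgi assignment with TgSORTLR.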